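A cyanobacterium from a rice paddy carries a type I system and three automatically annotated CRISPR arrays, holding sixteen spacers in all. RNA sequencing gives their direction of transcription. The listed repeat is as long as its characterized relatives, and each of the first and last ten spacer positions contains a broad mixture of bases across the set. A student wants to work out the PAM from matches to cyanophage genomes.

Spacers arise when a cell captures foreign DNA beside a PAM and stores it between copies of a repeat. Different spacers come from different fragments, so their bases should vary at any given position, whereas repeat bases stay nearly constant.

Software estimates the boundary from that contrast. With few intact repeats, it can stop k bases early and attach those bases to every spacer. Each matches the target by chance about one time in four, giving 0.75k extra mismatches. A 5′ addition also moves the extracted flank k bases upstream, past the PAM's true position. It follows that this error must leave a shortened repeat and a shared block at one end of the spacers.

Here the repeat is full length and both spacer ends vary, so the boundaries stand. The student should search the spacers unchanged, exclude CRISPR arrays, and filter mismatches over the entire spacer. She should then plot ten bases on each side of nonredundant hits, on the spacer-matching strand. A motif directly 5′ of several independent spacers' targets is her candidate for an interference assay.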